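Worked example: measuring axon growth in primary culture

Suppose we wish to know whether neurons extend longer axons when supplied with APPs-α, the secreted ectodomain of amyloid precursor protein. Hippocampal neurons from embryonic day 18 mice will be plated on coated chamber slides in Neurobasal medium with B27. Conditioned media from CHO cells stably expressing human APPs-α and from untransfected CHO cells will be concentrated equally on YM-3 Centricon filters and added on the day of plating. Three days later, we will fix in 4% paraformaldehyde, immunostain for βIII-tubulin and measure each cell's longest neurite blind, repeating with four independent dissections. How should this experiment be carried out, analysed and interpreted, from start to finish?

The main interpretive concern is that a 3 kDa filter concentrates almost every secreted CHO protein along with APPs-α, and some may affect neurite growth. Equally concentrated medium from untransfected cells supplies essentially the same background, however. To create a false effect, the stable line would have to differ substantially in another active factor, which is possible but less likely than an effect of the overexpressed protein. Background factors might modify the size of the response without invalidating the comparison.

A second concern is whether the longest βIII-tubulin-positive neurite is an axon. By three days, most hippocampal neurons have one clearly dominant process, so this is a reasonable proxy, which tau-1 staining of a subset can confirm.

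In practice, both media should be collected serum-free from similar cell numbers over the same period, concentrated in parallel, and blotted to confirm and estimate APPs-α. Neurons from each dissection are plated sparsely enough for individual tracing, and sister chambers receive equal small volumes of either concentrate, with low nanomolar APPs-α as a rough starting dose. An unsupplemented chamber shows the effect of the CHO background. After three days, the cells are fixed, permeabilised, stained and imaged in systematically chosen fields. Roughly 50–100 neurons per condition per dissection are traced, with cell counts recorded to reveal differences in survival.

Lengths are averaged for each condition within each dissection, and the four pairs are compared by a paired test, reporting the treated-to-control ratio with its confidence interval.

The design is sound as planned, and the likeliest result is modestly longer axons with APPs-α medium. A consistent increase supports the conclusion that supplied APPs-α promotes axon growth under these conditions. Loss of the effect after immunodepletion, or its reproduction with purified protein, would strengthen that attribution.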